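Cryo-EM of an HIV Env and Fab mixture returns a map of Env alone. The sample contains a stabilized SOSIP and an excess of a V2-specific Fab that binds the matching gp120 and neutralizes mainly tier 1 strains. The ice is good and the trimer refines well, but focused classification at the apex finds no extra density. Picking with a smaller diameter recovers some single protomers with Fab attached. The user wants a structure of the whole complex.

Likely cause: Adjacent protomers may cover the epitope in closed Env. Such a Fab can bind an occluded-open trimer, which remains assembled with its protomers turned outward and V3 still covered. Bound protomers therefore need not mean that the Fab destroys trimers, and changing grids or tightening the apex will not uncover the site.

Diagnosis: Look above all for improved neutralization without N156, which can approach a hundredfold. Dependence on strand C adds support. Reconstruct the small particles and align them to closed and occluded-open models. Clashes confined to the closed model point to an access problem. Canonical apex broadly neutralizing antibodies usually need N156 and are not candidates.

Remedy:

1. Remove the apex-stabilizing glycan with N156Q, leaving N160 and the remaining stabilization in place. This is the change that can take complexes from undetectable to obvious.

2. Test PGT145 binding before affinity purification, because certain N156 mutants bind it weakly and produce more non-native particles. Use PGT145 if binding holds, or consider 2G12 if your Env binds that instead. Finish with size exclusion and verify intact, Fab-free trimers by EM.

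3. Screen in negative stain before freezing again. Combine 10 µg of trimer and 36 µg of Fab in 100 µL and hold overnight at 22°C. Dilute, crosslink with 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.

4. Fit both trimer models to the map. Confirm that the Fab has the same footprint and orientation as on the isolated protomer.

5. Run the matched parent with Fab to see whether the glycan made the difference. Examine the mutant without Fab for spontaneous opening, since a complex alone cannot distinguish capture from induction.

If the problem persists: This remedy rests on sparse, low-resolution evidence, and glycan removal may not suffice. Move to a different Env strain and repeat step 2 in full.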